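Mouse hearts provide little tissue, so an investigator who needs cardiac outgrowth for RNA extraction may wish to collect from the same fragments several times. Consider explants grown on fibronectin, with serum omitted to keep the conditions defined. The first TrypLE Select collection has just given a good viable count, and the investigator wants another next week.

Most people would rinse the dish and add fresh medium. However, the enzyme may have removed the fibronectin, and serum-free medium may not replace it. Cells then keep emerging but cannot spread, so the next collection can be tiny. Instead, after every harvest, rinse gently and cover the surface and explants with 10 µg/mL fibronectin in saline for 30 minutes at 37°C before feeding. Support for this is limited and comes from human tissue, so check it in mouse cultures by comparing second-harvest cells per milligram with and without recoating.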